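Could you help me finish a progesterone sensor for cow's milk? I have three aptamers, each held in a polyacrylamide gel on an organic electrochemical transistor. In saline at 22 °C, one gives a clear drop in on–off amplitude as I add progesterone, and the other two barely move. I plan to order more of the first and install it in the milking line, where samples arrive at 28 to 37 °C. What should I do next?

Keep all three for now. Temperature can erase or reverse an aptamer's signal while binding persists, apparently by changing how it refolds. Even neutral progesterone can signal in a dilute, salty gel, evidently through capacitance.

Test triplicate gels and nonspecific DNA controls at 22, 25, 28, 32, 35 and 37 °C. Subtract each temperature's stable blank amplitude, keeping the sign. Choose an aptamer that responds strongly in one direction throughout 28 to 37 °C, or thermostat the sensor where it does. The evidence comes from two cortisol aptamers, so yours may never reverse.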